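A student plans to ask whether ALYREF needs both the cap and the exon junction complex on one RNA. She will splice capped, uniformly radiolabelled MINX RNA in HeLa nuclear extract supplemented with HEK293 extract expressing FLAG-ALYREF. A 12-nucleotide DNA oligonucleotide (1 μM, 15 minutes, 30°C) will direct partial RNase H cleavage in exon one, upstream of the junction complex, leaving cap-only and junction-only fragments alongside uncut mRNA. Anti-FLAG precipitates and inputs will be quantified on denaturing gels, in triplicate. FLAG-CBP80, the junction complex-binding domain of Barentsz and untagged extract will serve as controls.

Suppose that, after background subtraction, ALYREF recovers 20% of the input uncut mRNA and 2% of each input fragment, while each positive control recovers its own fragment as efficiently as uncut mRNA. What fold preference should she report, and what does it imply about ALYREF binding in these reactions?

The gel measures radioactivity in RNA that stays associated with the tagged protein through washing. Shorter fragments carry less label, but dividing each precipitated band by its own input cancels that difference. The recoveries of 20% and 2% can therefore be compared directly.

Poor fragment recovery could arise if cleavage stripped off the cap-binding or junction complex, or if the fragments decayed during precipitation. Such losses would have to approach 90% to create this result. CBP80 and Barentsz recover their fragments as efficiently as uncut mRNA, which excludes damage on that scale. Cleaved pre-mRNA may dilute the cap fragment pool with material that was never spliced, but that cannot explain the equally poor recovery of the spliced junction fragment, which has its own size.

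It also helps to ask what would appear without cooperation. If the cap and junction complex recruited ALYREF independently, or binding simply scaled with RNA length, uncut recovery should be about the sum of the fragment recoveries, or 4%. The observed value is five times that.

Finally, partial digestion could select for ALYREF-bound molecules if ALYREF shielded the oligonucleotide site. That would require strong protection of this particular short stretch, with bound molecules largely escaping cleavage. Nothing here suggests it, making it the less likely explanation. A no-oligonucleotide lane would check it cheaply, since shielding predicts that percentage recovery of uncut mRNA rises on digestion.

She should report a tenfold preference for uncut mRNA over either fragment. This implies that stable ALYREF binding in these reactions depends on the cap-bearing and junction-bearing regions being on one RNA, consistent with cooperation between their complexes. Because cleavage follows assembly, the result concerns retention of ALYREF, and it does not establish direct contacts or the order of recruitment.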